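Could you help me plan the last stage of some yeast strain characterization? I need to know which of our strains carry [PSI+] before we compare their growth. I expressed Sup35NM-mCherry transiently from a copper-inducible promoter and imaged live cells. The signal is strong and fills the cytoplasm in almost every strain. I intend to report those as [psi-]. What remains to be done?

Retest with Sup35NM-GFP, or Sup35NM-TagRFP-T if you need red, and list those strains as undetermined meanwhile. Changing the tag matters most, because even established [PSI+] strains usually appear diffuse with Sup35NM-mCherry. The likely, though unproven, explanation is that proteolysis removes intact fusion and leaves glowing fragments unable to enter aggregates. Strong signal is no assurance of an intact reporter.

1. Put the new construct into your unknowns, a known [PSI+] strain and a [psi-][pin-] strain.
2. Induce them together, for example with 50 µM copper sulfate, for the shortest time that produces clear foci in the positive control. If it stays diffuse, you cannot interpret any negative.
3. Compare each strain's fraction of cells with foci against both controls. Tally rings and rods separately, as they suggest new aggregation in [psi-][PIN+] cells.
4. Confirm your calls by looking for SDS-resistant Sup35 with semi-denaturing agarose electrophoresis. Alternatively, with a suitable nonsense marker, see whether suppression disappears after three passages on 4 mM guanidine hydrochloride.
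5. To investigate the old reporter, take both controls expressing the mCherry or GFP fusion and lyse them with glass beads under non-denaturing conditions. Add SDS buffer at room temperature, because boiling destroys fluorescence. Run SDS-PAGE and scan the entire gel for fluorescence, including the wells, where aggregates remain. In the positive control, weaker well signal and stronger fragment bands than with GFP suggest that cleavage is concealing aggregates.

Avoid the tempting shortcuts. The mCherry fusion can induce [PSI+] and form rings while still missing existing aggregates, so biological activity does not validate your images. A Western blot cannot tell you whether fragments fluoresce. Nor should you expect deleting PEP4 or PRB1, or adding MG132, to bring foci back.

This advice rests on overexpressed Sup35NM with C-terminal tags and two-residue linkers in yeast. Other mCherry fusions may be fine, but give each its own positive control.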